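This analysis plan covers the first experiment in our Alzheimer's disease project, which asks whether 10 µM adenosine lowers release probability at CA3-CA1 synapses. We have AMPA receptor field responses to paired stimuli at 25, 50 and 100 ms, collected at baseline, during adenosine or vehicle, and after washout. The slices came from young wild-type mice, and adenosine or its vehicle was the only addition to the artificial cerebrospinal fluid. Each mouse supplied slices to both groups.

Paired-pulse ratios need extra care when tissue receives amyloid β oligomers or overproduces amyloid. Release may then change without a shift in the ratio, possibly because resting receptors are desensitized. That explanation is unreplicated and labs' findings on desensitization are mixed, so such experiments need their own imaging check. These slices are wild-type and received only adenosine or vehicle. There is no amyloid exposure to cause that problem, and we will use the standard analysis.

1. We will inspect traces with group labels hidden and exclude recordings with drifting baselines, unstable fiber volleys or population spikes that contaminate the slope.

2. We will measure the initial slope of each response using a consistent window. Where the responses overlap, we will subtract the tail of the first before measuring the second.

3. For each slice, interval and period, we will divide the mean second slope by the mean first slope. Averaging before dividing prevents occasional small first responses from inflating the ratio.

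4. We will calculate each slice's change from baseline in both ratio and first slope. The 50 ms interval will be primary, and the others will show whether the pattern is consistent.

5. We will compare those changes between adenosine and vehicle, accounting for slices that came from the same mouse, and report estimates with confidence intervals.

6. We will check that both measures return toward baseline after washout, which helps distinguish a drug effect from slice deterioration.

A smaller first response with a higher ratio will be reported as support for reduced release probability. The opposite pattern would support an increase. If neither measure moves, we will report no detectable effect at this concentration and state how large a change the intervals still allow. The existing recordings are sufficient for this question.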